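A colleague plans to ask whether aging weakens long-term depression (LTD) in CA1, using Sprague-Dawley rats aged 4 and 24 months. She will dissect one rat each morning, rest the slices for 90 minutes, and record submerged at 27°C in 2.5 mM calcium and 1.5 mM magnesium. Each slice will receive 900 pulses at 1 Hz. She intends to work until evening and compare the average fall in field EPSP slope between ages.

The preparation is suitable, but the daily average will mislead her. Under these conditions, LTD is absent 1–3 hours after slicing, so her first recordings will show none at either age. At 3–5 hours, aged slices give about half the adult LTD or less. By 5–7 hours, both ages show robust LTD and the gap largely closes. Pooling the day therefore hides the early deficit.

Matching times across ages is necessary, but matched groups still give different answers in different windows. She needs both windows, because neither can be assumed to represent the intact brain.

I would have her write down the dissection as time zero and note the start of every train. She should lengthen the rest so that the first train falls after three hours, then record each age at both 3–5 and 5–7 hours, with a similar spread of start times for the two ages within each window. Her report should give one adult-versus-aged comparison for 3–5 hours and a separate one for 5–7 hours.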